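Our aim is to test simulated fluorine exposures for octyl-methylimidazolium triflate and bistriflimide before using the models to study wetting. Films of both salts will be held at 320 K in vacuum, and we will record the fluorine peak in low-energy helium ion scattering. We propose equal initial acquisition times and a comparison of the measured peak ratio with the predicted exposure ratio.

The detected particles are helium ions scattered from fluorine atoms in the outermost layer. Their energy identifies the element, and no fluorinated reaction product has to form or leave the liquid.

This pair of salts would need different handling if we probed it with laser-ablated aluminum and detected AlF. In that measurement, triflate gives 10–15 times less signal than bistriflimide despite similar simulated exposure, so averaging must follow each anion's measured response. That disparity belongs to AlF yield and gives no reason to rescale an ion-scattering peak or extend the triflate runs.

We will use the same beam energy and geometry for both films, keeping the ion dose low to limit damage. Each fluorine peak will be background-subtracted, integrated and normalized to dose. Repeats on fresh films will supply the uncertainty in the triflate-to-bistriflimide ratio.

We will proceed with equal initial acquisition times and compare that ratio directly with the simulated exposure ratio, as proposed.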